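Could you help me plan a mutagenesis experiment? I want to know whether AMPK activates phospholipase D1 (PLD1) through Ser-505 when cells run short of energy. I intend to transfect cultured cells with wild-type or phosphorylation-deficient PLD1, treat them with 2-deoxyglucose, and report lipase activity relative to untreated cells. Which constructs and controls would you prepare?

Prepare wild type, empty vector and S505Q. The usual mutant, S505A, appears to have no basal lipase activity, although that observation is informal. A dead enzyme would ignore 2-deoxyglucose whether or not phosphorylation mattered. Glutamine blocks AMPK phosphorylation and the response while keeping basal activity near wild type.

Sequence the whole construct and run an expression blot. Before calculating any ratios, subtract the vector background and compare untreated activities at matched expression. Then confirm that phosphorylation is lost and test the treatment. For other sites, keep alanine as your default, with the same basal check.

Why would alanine inactivate the enzyme here? The cause is unknown. One guess is that position 505 needs a polar side chain, but poor expression or an unintended second mutation could also explain the loss. If you want to check, assay independent, fully sequenced S505A clones alongside the others.

You don't need that answer to proceed. Use S505Q, and accept it when phosphorylation and stimulation are gone but basal activity remains.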